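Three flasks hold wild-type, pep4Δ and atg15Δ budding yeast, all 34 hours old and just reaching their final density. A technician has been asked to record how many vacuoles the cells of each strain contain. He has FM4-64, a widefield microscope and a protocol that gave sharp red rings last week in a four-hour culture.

Red rings arise when dye taken up from the plasma membrane passes through endosomes to the vacuole.

**1. Will last week's timing work?**

No. Transport slows in early stationary phase, so wild type needs approximately 3 hours of chase instead of 0.5.

**2. Will that suffice for all three flasks?**

Often it will not. Both mutants deliver dye later, and labelled endosomes could inflate the counts.

**3. How should he choose their timing?**

No dependable mutant time is established. He should try 3, 4 and 5 hours per strain, accepting the first, if any, at which rings consistently match vacuoles in transmitted light.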